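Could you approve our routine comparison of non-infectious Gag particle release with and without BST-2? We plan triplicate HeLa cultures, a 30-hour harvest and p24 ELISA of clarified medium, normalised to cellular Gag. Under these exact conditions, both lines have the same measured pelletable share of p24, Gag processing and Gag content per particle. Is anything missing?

You're using all the antigen to represent the packaged part. Such shortcuts distort ratios when the unwanted share differs between samples. Under restriction, most p24 can be non-pelletable, probably because free protein escapes tethering. Then 5–8-fold in medium is only a probable minimum, and can mean roughly 20–40-fold in particles. Results vary across labs, so each system needs checking.

Yours already has that check. The pellet ratio equals the medium ratio multiplied by the permissive pelletable fraction divided by the restricted one. Your fractions are equal, so they cancel. Run the ELISA on clarified medium as planned, and report the normalised ratio as the effect on release.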